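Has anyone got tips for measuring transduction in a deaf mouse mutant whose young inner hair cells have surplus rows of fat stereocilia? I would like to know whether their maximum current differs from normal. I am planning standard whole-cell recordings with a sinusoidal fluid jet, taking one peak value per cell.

Be prepared for that value to run low. Immature Gipc3-knockout inner hair cells have similar bundles, and they give more current after an excitatory step than to a sinusoid alone.

Resist increasing the pressure, which can split such bundles. At moderate drive, give mutants and controls two identical bursts with a step toward the tallest row between them. Report both responses and the second-to-first ratio. Include some sweeps without the step, and keep it for the full study if your mutant's gain depends on it and the bundles recover.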